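A histidine-tagged protein fused to a positively charged peptide can run straight through a nickel column. Its tag is possibly hidden, and pretreatment with the detergent sarkosyl improves capture.

Likewise, nerve terminals containing alpha-synuclein can look empty with one antibody yet stain with another. Aggregation possibly conceals the first antibody's site. In each case, a feature may be present but inaccessible.

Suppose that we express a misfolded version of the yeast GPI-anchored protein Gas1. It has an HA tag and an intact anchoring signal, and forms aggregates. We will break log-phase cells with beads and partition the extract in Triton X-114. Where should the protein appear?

| Case | Feature | Detector |
|---|---|---|
| Fusion protein | Histidine tag | Nickel |
| Synuclein | Binding site | Antibody |
| Gas1 | Lipid anchor | Detergent |

Suspect that some anchored Gas1 will stay aqueous, falsely suggesting failed anchor addition. Aggregating prion mutants behave this way, probably through lipid burial, but yeast needs checking.

Compare native extract with extract held in 3 M guanidine for 45 minutes before any separation. Masked protein should move into detergent. Unlike a change of antibody, this treatment endangers the next step: the anchor-cleaving enzyme PIPLC fails at about 0.5 M guanidine. Dilute to that level, separate, and discard the aqueous phase. Then dilute the detergent phase twelvefold, to about 0.04 M, and test for PIPLC-dependent loss from detergent.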